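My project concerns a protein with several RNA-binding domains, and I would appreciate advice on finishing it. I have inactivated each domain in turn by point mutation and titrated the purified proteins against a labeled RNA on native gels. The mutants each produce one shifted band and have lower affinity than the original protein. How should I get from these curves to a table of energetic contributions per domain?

Your table needs a column for complex size. If the protein self-associates, losing one domain's RNA contacts may promote multimers, giving weaker binding but a heavier complex that still forms one band. This varies between proteins, so check yours.

Analyze wild-type and mutant complexes by gel filtration at three or more protein concentrations, from mostly free to mostly bound RNA. Upward drift in mass suggests multimerization. Enter RT ln[Kd(mutant)/Kd(wild type)] as a contribution only for pairs with equal stoichiometry. For the others, enter just the apparent Kd and size.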